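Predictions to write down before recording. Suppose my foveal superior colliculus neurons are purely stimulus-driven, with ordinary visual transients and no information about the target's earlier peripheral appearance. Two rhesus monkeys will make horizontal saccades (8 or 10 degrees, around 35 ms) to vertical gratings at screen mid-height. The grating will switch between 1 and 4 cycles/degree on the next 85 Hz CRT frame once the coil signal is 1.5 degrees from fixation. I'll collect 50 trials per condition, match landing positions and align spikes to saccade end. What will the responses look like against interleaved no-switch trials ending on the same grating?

Your two trial types end on the same grating at the same retinal position, so what matters is whether the receptive field sees anything different on the way. My first concern would be a swap arriving after landing. The eye should cross 1.5 degrees roughly 8–10 ms into the saccade. Waiting for the next frame adds 0–12 ms, and scanning to mid-height adds about 6 ms. The new grating therefore appears at roughly 14–28 ms, ahead of landing at 35 ms. Even the slowest trials would need about 7 ms of further delay to miss that deadline.

I also wouldn't assume that motion blur erases the difference, because a CRT delivers brief flashes that can retain contrast on a moving retina. However, the old grating is last drawn one frame earlier, roughly 2–16 ms into the movement, when its centre is still about 4 degrees or more from the fovea. Its phosphor glow will have largely decayed before the fovea arrives. Unless the grating or receptive field is wide enough to bridge that gap, your neurons receive only the final grating in both conditions.

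I would write down that switch and no-switch responses will overlap within noise. Both should show an ordinary transient, roughly 40–80 ms after saccade end, whose size and latency depend on the final spatial frequency, with no extra burst for switching. Confirm the timing with a photodiode at mid-height, since this prediction relies on the swap really occurring on the next frame.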